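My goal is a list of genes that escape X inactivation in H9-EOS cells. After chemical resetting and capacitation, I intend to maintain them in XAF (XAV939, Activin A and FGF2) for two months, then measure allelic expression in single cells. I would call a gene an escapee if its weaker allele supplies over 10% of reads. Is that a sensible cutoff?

Switch the expansion to E8 and collect early, ideally within three weeks, before tuning any cutoff. These cells lose inactive X marks faster in XAF, where XIST disappears by roughly week seven, so genes reactivated through erosion could pass as escapees. E8 cultures can also erode. At baseline and collection, count nuclei missing both the XIST RNA-FISH cloud and the H3K27me3 domain. XACT alone is no reason for rejection, as it can coexist with both. Call escape only from early E8 cultures that retain the marks and silence known inactivated genes.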